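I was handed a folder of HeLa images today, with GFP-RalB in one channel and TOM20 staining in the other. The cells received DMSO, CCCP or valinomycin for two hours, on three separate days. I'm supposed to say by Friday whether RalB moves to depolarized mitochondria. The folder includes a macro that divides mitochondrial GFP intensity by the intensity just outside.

Running that macro blindly could have me reporting that CCCP removes RalB. Ral tends to form puncta next to mitochondria after CCCP, exactly where the macro samples background. Plain overlap could miss them too. Valinomycin tends to give rings, so I need line scans for each drug. If the peaks are offset, I'll segment puncta in every group, measure their distances to the nearest TOM20 edge, and compare with puncta shuffled within the same region, allowing for perinuclear crowding. I'll only report no detectable movement if proximity also stays flat despite confirmed depolarization.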